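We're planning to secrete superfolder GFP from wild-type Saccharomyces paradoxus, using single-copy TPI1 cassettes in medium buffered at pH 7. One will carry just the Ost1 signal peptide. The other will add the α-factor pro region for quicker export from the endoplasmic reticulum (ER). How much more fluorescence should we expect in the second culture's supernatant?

Acid quenching often spoils GFP readings in yeast medium, but your buffer takes care of it. Your forecast, though, assumes that a faster stage means more finished product. That holds only if the stage limits output and the modification costs nothing elsewhere.

Neither is assured here. In S. cerevisiae, unassisted ER exit is probably adequate, and the hybrid loses more GFP to the vacuole by way of Vps10. Its yield may be around a third of the direct fusion's, although that figure is inferred. I suspect your second supernatant will be the dimmer one.

The pro region's real value for this GFP lies mostly in posttranslational ER entry, so make cotranslational Ost1 alone your provisional choice. Experience elsewhere is mixed: Pichia handles the hybrid well, and other proteins change the order. Run both cassettes beside the complete α-factor leader, blot cells and supernatants, and compare band sizes as well as intensities before committing to one.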